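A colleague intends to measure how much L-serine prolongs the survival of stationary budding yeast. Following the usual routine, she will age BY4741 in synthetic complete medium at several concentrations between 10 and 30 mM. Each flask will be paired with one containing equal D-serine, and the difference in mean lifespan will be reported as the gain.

Subtracting the mirror-image control is customary, but here it will understate the gain, because D-serine itself extends lifespan throughout her chosen range. Why it does so is unknown. At 5 mM it has no such effect, whereas L-serine still works.

She should begin at 5 mM to establish the L-specific response, then continue through matched 10, 20 and 30 mM pairs, supplementing triplicates at inoculation. The essential addition is a set of untreated flasks aged alongside them. Approve the plan with those included and the gain calculated as L-serine minus untreated.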